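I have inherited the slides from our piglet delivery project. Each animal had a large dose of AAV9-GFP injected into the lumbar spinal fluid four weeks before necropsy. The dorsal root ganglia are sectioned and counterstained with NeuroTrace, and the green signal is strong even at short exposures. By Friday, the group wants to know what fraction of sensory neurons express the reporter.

What defines my denominator? In mice, very bright neurons can lose NeuroTrace staining, so trusting it could discard positives. Whether piglets do this needs checking.

I'll count nucleated NeuroTrace neurons with green hidden (N), then their positives (P), thresholding against untransduced tissue. Next I'll search green for overlooked cells with neuronal shape and a nucleus (A). Friday's table gets both 100 × P/N and 100 × (P + A)/(N + A).

Dead neurons escape both counts. I'll therefore grade neighboring hematoxylin and eosin sections blind for mononuclear cells and satellite cell nodules. Any lesions mean my percentages describe survivors.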